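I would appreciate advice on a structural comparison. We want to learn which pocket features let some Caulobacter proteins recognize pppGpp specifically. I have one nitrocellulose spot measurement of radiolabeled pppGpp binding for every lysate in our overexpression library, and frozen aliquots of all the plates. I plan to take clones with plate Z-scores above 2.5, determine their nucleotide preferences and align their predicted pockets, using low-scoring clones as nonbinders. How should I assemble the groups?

Screen the whole library again with 100 µM unlabeled GTP before assigning any groups. Your supposed nonbinders may include the selective pockets you want to study. GTP-binding proteins in lysates also retain pppGpp and can widen the score distribution enough to conceal them. Testing preferences only among current hits would leave those errors in your comparison.

Check first that GTP reduces empty-vector and GTPase signals while a known selective binder remains distinguishable, and titrate it if necessary. Then calculate Z = (fraction bound − plate mean)/plate standard deviation for each condition independently, without added controls.

Proteins exceeding 2.5 with GTP form your provisional selective group, whatever they scored before. Those exceeding it only without GTP probably recognize both nucleotides. Consult the raw fractions too, as reduced scatter can raise a score.

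Before aligning pockets, measure purified-protein binding and competition, including for the proteins you choose as negatives. The extra recovery has little validation so far, and withstanding 100 µM GTP does not establish selectivity at the millimolar levels inside cells.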